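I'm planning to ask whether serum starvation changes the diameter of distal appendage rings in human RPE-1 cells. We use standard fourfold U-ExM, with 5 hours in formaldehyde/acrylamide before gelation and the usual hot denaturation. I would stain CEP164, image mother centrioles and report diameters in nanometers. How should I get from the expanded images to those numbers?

Most people would divide the ring diameter by the gel's expansion factor, and here that is correct. Hours of anchoring are a concern with separate methacrolein treatment in an eightfold gel, where the centriole's tubulin ring can lag behind the gel. You are using formaldehyde/acrylamide in U-ExM, and distal appendage rings expand fully after 5 hours in that protocol.

1. Process starved and fed cells side by side with your normal gelation, denaturation and staining.
2. Expand the gels in water until their size is stable. Divide each final diameter by the diameter as cast to obtain its factor.
3. Mount the gels so that they neither drift nor dry, and collect stacks of mother centrioles seen end-on.
4. Fit a circle through the CEP164 intensity peaks, using the same rule in both conditions.
5. Divide each fitted diameter by the factor for its own gel, and compare the conditions across independent cultures.

Keep your 5-hour incubation and report the diameters scaled in this way.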